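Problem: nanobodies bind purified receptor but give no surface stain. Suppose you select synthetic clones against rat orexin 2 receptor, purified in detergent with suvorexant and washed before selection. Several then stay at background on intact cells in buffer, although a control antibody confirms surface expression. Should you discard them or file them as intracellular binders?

Neither choice is justified yet. Some nanobodies against human angiotensin II type 1 receptor bind its outer face only with a particular antagonist, sometimes one they never encountered. Your receptor may or may not behave similarly, so check. Restain at 250 nM with no ligand, suvorexant itself, two other antagonists and orexin A. Preincubate with 10 µM ligand, and keep 5 µM during staining, washing and resuspension. Compare with ligand-matched, receptor-negative cells. Keep clones with specific signal in any condition, and leave the rest unassigned.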